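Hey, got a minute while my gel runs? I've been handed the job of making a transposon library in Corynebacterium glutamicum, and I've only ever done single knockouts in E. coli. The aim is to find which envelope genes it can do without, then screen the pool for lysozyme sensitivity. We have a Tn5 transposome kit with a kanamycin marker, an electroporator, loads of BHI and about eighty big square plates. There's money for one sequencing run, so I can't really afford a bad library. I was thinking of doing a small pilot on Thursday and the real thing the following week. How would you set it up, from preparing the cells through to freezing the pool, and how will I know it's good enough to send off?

Aim for about 100,000 independent colonies, roughly 30 per gene, and use Thursday to learn how many electroporations that takes. Efficiency is the usual bottleneck, so start the cells early this week.

- Grow them at 30 °C in BHIS (BHI with 0.5 M sorbitol) to an OD600 of about 1. Wash three or four times in ice-cold 10% glycerol and concentrate about 200-fold. Compare a batch grown with 2% glycine and 0.1% Tween 80, which often transforms better.
- Pulse 1 µl of transposome with 80 to 100 µl of cells in a 2 mm cuvette at 2.5 kV, 25 µF and 200 ohms.
- Immediately add 1 ml of prewarmed BHIS and hold at 46 °C for six minutes to suppress restriction. Recover at 30 °C for 60 to 90 minutes, since longer mostly adds siblings.
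- Plate on BHIS with 15 to 25 µg/ml kanamycin. Include a no-DNA control and a replicating plasmid to check competence.
- For the real run, aim for 2,000 to 3,000 colonies per plate and allow two to three days for slow envelope mutants. Scrape into BHIS with 20% glycerol, mix thoroughly and freeze at least 20 single-use aliquots at -80 °C without further growth.

Before sending, map 20 colonies by arbitrary PCR and Sanger sequencing. You want distinct, scattered insertions, a clean no-DNA plate and at least 50,000 colonies pooled. If the pilot gives only hundreds per pulse, improve the cells or switch to a transposon delivery plasmid before scaling up.

For the screen, find a lysozyme dose that barely slows the wild type. Grow the pool with and without it for about ten generations, in triplicate, starting with at least 100 cells per mutant. Barcode those samples and the starting pool together so your one run answers both questions. Sorbitol can rescue fragile mutants, so your dispensable gene list will be specific to that medium.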